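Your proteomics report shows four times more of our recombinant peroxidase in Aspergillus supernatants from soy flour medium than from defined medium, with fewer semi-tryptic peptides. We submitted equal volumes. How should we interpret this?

The likeliest reading is that more peroxidase survives in soy medium because it suffers less proteolysis. Semi-tryptic peptides have one end that trypsin did not make, so they can indicate cleavage in the culture, and soy protein can divert or inhibit proteases and buffer the pH. Greater production may contribute too.

I'd check these points in order:

1. Confirm the fourfold difference by activity assay and western blot on equal volumes, ideally from three cultures per medium. It only represents yield per mL if digestion, loading and normalization preserved your equal volumes, and residual soy protein can distort normalization to total protein.
2. Compare semi-tryptic intensity as a fraction of total peroxidase signal, excluding the normal mature N terminus. Counts alone mislead, because abundant soy peptides can hide weak ones.
3. Compare biomass, pH and native secreted proteins. If growth or amylases also rose about fourfold, better growth or secretion could explain most of the gain.
4. Incubate equal amounts of peroxidase overnight in each cell-free spent medium, with and without protease inhibitors, including pepstatin and PMSF. Faster loss in defined medium that inhibitors prevent would confirm proteolysis.

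Include uninoculated soy medium in the activity assay, since soy can carry its own peroxidase. If the gain holds, use soy for production. If you need cleaner broth, try buffering the defined medium near pH 6, alongside an unbuffered control, and harvesting earlier. Serum albumin or hemin may recover little of soy's benefit, at least for manganese peroxidase in A. niger. This varies between systems, so compare them with soy in your strain before switching.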